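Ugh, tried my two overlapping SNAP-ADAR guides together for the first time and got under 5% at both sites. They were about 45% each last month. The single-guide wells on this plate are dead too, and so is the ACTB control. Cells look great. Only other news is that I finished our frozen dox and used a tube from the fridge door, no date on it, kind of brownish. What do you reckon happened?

It's almost certainly the dox. Brown, undated solution from the fridge door has probably degraded, leaving your SNAP-ADAR uninduced. That would take out every guide, including ACTB, while the cells stayed happy.

Bin that tube and make fresh stock from powder, say 10 mg/mL doxycycline hyclate in water, filter sterilized and frozen at -20 °C in small, dark aliquots. It should be clear yellow. Induce at your usual concentration for 24 hours before transfecting, and renew it at least every two days.

For a quick answer, give three wells fresh dox, the old dox (keep a little back) or none. The next day, run an anti-SNAP western, or label with a fluorescent benzylguanine substrate and scan a gel. A strong band only with fresh dox settles it. Use wells without guide for the labeling, since guide occupies the same site on the tag.

If the old dox induces normally, transfection is the next suspect, since all the wells shared it. Try a fluorescent oligo or a trusted siRNA with fresh reagent, and use new guide aliquots and diluent. If neither dox induces, the line may have silenced or lost the construct, so thaw an early vial and keep it under selection.

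This plate tells you nothing yet about combining the guides, so repeat it with both singles, the pair, ACTB and a no-dox well, keeping total oligo constant with a non-overlapping SNAP-ADAR guide. Short guides seem to edit and then leave, so the pair will probably work despite the overlap. Only if the singles return to about 45% and the pair lags would I try staggering them, or one longer guide with a C opposite each target A.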